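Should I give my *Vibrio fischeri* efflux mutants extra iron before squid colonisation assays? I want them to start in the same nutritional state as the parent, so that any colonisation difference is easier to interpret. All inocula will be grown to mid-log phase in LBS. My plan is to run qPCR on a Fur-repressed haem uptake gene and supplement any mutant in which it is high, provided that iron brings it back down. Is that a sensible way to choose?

That rule could have you supplementing cells that aren't starved. In *V. cholerae* lacking all six RND pumps, rich-medium cultures raise *hutA* through the Cpx envelope stress response, with no clear change in other Fur targets. Iron at 500 µM shuts Cpx off, which would make sense if trapped siderophore were taking iron from respiratory proteins. Should your mutants behave similarly, they could pass your rescue test, and supplementing would alter their stress state just before they meet the squid.

Find out in LBS first. Measure about four Fur targets and *cpxP* in each mutant and the parent. Include a dipyridyl control, starting near 130 µM for an hour, to show that those targets can respond. Assay any elevated gene in parent, mutant and a *cpxR* deletion of each.

If several targets rise together, investigate iron limitation before choosing a supplement. If the haem gene rises alone and needs *cpxR*, and the others respond to chelator, report Cpx-dependent expression, change your readout and grow the inocula without extra iron.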